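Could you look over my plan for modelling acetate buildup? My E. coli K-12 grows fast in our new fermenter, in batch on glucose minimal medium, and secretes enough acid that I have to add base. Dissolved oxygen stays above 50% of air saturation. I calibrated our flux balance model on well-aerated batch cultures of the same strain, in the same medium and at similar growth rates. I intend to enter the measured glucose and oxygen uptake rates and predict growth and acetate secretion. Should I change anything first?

Go ahead as planned. Aerobically fitted ATP maintenance needs replacing when you model anaerobic growth, because the total drops from about 70 mmol/gDW/h in fast aerobic cultures to about 20, nearly regardless of growth rate. Your dissolved oxygen shows that these cells are aerobic, like your calibration cultures, and acetate overflow is normal during fast growth on glucose.

Keep both maintenance parameters, constrain glucose and oxygen uptake to your measurements, maximize growth and read off acetate secretion. Maintenance estimates are not consistent between labs, so compare both predictions with samples from your fermenter.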